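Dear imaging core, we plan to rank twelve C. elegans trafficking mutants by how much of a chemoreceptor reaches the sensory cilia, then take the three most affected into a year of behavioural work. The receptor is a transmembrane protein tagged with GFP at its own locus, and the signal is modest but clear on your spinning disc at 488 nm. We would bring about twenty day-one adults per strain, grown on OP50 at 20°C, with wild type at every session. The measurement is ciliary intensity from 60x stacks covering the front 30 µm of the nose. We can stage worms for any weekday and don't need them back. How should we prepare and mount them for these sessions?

The measurement is the amount of a membrane receptor in cilia at the nose tip, with a modest signal and a year of work resting on the ranking. The mount has to hold the nose still through a stack without changing that amount or treating strains differently.

Ordinary anaesthetic mounting on agarose is meant for short observations of living worms near the coverslip, and this job fits it well. Gut autofluorescence lies far behind the front 30 µm, so starving the animals would gain nothing and could change receptor expression. Fixation would ease scheduling, but it risks dimming GFP and distorting membranes, and these worms can be staged for any weekday.

Azide depletes ATP and would halt ciliary transport, so I prefer levamisole, which paralyses through muscle receptors. Some trafficking mutants could respond more slowly to it, but a generous dose should cover moderate differences, and residual movement will be visible. Bead immobilisation avoids drugs, although it adds compression and can leave the nose twitching. Recovery offers no advantage here because the worms are not needed afterwards.

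Orientation will put some cilia deeper than others, but the nose is thin, and twenty animals should average out much of that variation. Time on the slide matters more, since prolonged stress could redistribute receptor or promote shedding from cilia. Small batches keep that exposure short. Differences in growth rate are handled by staging from L4.

I would pick L4s the day before, keep them fed at 20°C, and mount about ten live adults at a time in 10 mM levamisole in M9, on fresh 5% agarose pads under a number 1.5 coverslip. Finish each slide within about thirty minutes of drug contact, and vary strain order between sessions, keeping acquisition settings fixed and normalising to that day's wild type. I am confident this routine preparation suits the ranking, although closely matched mutants may remain inseparable.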